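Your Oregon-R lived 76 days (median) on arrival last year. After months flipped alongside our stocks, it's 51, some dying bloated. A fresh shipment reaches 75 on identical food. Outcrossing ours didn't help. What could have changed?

My best bet is that the stock picked up an infection from its neighbours. The fresh shipment clears the food, and the failed outcross argues against inbreeding, whereas an infection would pass straight through a cross.

- A virus is likeliest, particularly Nora virus, which is common in healthy-looking stocks and spreads through faeces, or Drosophila C virus, which can obstruct the gut and swell the abdomen. Bloating won't tell you which. Test old and fresh stocks by RT-qPCR for both, plus Drosophila A virus. Use flies aged at least three weeks, when Nora is easier to detect.
- Harmful gut bacteria could also cause early death and bloating. Plate homogenates of age-matched flies on MRS and LB and compare the loads.
- Microsporidia are less common, but also cause swelling. Look for spores in abdominal squashes under phase contrast.

The treatment doubles as a test. Dechorionate embryos in 50% household bleach (about 3% hypochlorite) for three minutes, rinse well, and rear on clean food, repeating for two generations, then retest. Bleaching also removes normal gut bacteria, so treat some fresh stock alongside for comparison. Let bacteria return from fresh food, never from untested flies' faeces. Recovery points to infection without identifying the agent, as does early death in fresh flies housed in vials soiled by males of the old stock.

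Unless you need that particular line, replace it with the new shipment. Keep that apart, flip it first, and clean pads and brushes with bleach. Retest aged flies from each lifespan cohort, since clean stocks can get reinfected. Screen the neighbouring stocks too, because they are the probable source and their recent lifespan data may be affected. Any mutant that outlived this Oregon-R may simply be normal, so repeat those comparisons with clean stocks.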